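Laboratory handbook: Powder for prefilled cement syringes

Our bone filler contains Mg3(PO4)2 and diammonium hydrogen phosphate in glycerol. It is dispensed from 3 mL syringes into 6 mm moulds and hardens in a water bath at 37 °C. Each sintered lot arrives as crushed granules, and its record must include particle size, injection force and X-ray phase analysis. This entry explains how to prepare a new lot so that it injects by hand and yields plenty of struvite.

1. Keep the main powder coarse, near 13 µm. Sieve below 355 µm, dry-mill for about an hour, and check by laser diffraction in isopropanol. Milling everything to a few micrometres can nearly eliminate struvite without raising conversion. Fines apparently restrict incoming water, even in small moulds, favouring dittmarite with one crystal water over struvite with six.
2. If injection is difficult, replace about a quarter of the Mg3(PO4)2 with 3–4 µm powder, separately ethanol-milled and dried. Better packing probably frees glycerol for flow, whereas fines alone can stiffen the paste.
3. Compare plateau forces in our syringes at 20% salt by powder mass and 2.95 g/mL, because even stiff pastes may extrude completely. Accept the fewest fines that handle well, since they cost struvite.
4. Run Rietveld analysis after three and seven days, because hardening does not identify the product. This guidance rests on one recipe and does not cover coarser powder or water-mixed cements.
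5. Recheck stored syringes, because force can rise severalfold within weeks and dittmarite can appear later.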